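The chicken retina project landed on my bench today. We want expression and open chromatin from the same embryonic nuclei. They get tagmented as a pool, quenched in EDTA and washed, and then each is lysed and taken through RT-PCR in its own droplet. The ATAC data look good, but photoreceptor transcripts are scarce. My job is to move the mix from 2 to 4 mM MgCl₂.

That alone would probably gain transcripts and reduce my ATAC fraction of reads in peaks. Washing apparently leaves behind Tn5 that magnesium reactivates, along with adapters that misprime. So I'll premix the 4 mM reaction to give droplets containing 1 µM unamplifiable duplex as Tn5 bait and 0.5 µM adapter-complementary oligo, blocked at its 3′ end. I expect the original peak fraction, or nearly, with the extra RNA intact. I have no evidence for chicken, so I'll compare both measures, depth-matched, with additive-free runs at each magnesium level.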